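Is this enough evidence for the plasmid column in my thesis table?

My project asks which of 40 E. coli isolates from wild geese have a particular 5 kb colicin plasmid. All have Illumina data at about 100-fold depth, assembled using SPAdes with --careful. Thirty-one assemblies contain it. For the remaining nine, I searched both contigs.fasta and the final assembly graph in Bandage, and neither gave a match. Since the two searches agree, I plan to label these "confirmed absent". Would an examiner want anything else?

Best answer: Your two searches examined products of the same graph simplification, so they amount to one check. Whatever SPAdes discards on the way is missing from both files, and that can be an entire plasmid that was sequenced perfectly well. Cleaning away sequence with unusual coverage is a plausible explanation, though it is unproven. Neither 100-fold depth nor your 31 successes rules this out.

An examiner should ask what is in the reads of those nine isolates. To find out, append the colicin plasmid to each isolate's assembly and align that isolate's trimmed reads to the combined file. Reads that fit equally well elsewhere in the genome will then show up as ambiguous.

From each alignment, work out two quantities:

Breadth = covered plasmid bases / plasmid length

Relative depth = median plasmid depth / median chromosomal depth

There are no validated universal thresholds, so calibrate both on verified carriers and negative controls. An isolate covered almost from end to end at carrier-like depth belongs in the positive column, whatever Bandage showed. Coverage limited to a mobile element is insufficient. A faint signal may come from contaminating DNA or from a small fraction of the cells.

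Next, put the same reads through plasmidSPAdes and search its output, giving priority to any isolate that mapped convincingly. You can also vary the k-mers or the assembler. Recovery supports presence, but failure cannot establish absence, because plasmidSPAdes overlooks plasmids at chromosome-like depth. If a case remains unclear, run a plasmid-specific PCR on the extract used for its library.

Finally, change the label. Isolates with ample reads and no plasmid-specific coverage are "not detected in the reads", with a footnote that the plasmid could have been lost in culture, extraction or library preparation. Until then, the nine are "not detected in the assembly", and 31 of 40 is a lower bound.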